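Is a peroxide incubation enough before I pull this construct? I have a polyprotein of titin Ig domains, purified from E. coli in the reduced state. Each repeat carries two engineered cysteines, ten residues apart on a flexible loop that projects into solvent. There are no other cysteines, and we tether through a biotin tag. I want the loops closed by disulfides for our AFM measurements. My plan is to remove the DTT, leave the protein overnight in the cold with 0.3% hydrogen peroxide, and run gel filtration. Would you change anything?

Best answer: Your plan is reasonable, so go ahead. Peroxide alone becomes unreliable when a cysteine pair is buried inside a folded domain. Such a pair can stay mostly reduced for days, probably because the fold keeps the oxidant out, and that is when you would include 1 mM CuCl₂. Your cysteines sit on a flexible loop in solvent, where peroxide reaches them readily. Adding copper would bring a greater risk of side-chain damage with little to gain.

Desalt thoroughly to remove the DTT, save an untreated aliquot, and incubate the rest as you describe. Then use the gel filtration run to remove peroxide and any cross-linked oligomers.

You may see protocols that finish with TCEP to free terminal thiols for gold attachment. Leave that out, because it would reopen your loops, and your biotin tether needs no thiol.

Confirm the product as you would any new preparation. Ellman's assay after the column should show that free thiols have largely disappeared relative to the untreated aliquot, and an intact mass will reveal unwanted oxygen additions.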